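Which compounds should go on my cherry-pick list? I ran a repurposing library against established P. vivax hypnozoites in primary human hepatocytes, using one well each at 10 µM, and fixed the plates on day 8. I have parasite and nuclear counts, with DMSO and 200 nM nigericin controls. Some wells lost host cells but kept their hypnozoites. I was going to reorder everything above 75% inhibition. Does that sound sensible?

Add every compound that cost roughly 20% or more of the host nuclei to your list, even if its hypnozoite count never moved, and retest it at 1 and 0.1 µM.

Your assay registers an effect when damaged parasites are cleared, which seems to depend on a healthy host cell. As the dose rises, counts can fall and then climb back when toxicity starts. Something that works at 1 µM and harms hepatocytes at 5 µM may look useless at 10 µM, so your cutoff would discard it.

Keep the 75% rule for undamaged wells, calculating inhibition as 100 × (DMSO − test)/(DMSO − nigericin). Low counts in damaged wells need the retest too, because they can be nonspecific.

Confirm candidates in duplicate over about twelve threefold dilutions from 50 µM, counting nuclei again. Accept only those that repeatedly lower hypnozoite numbers at doses that spare the host.

Expect most toxic compounds to fail. The mechanism is unproven and the recovery rate is unknown, so track how many your dilutions rescue.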